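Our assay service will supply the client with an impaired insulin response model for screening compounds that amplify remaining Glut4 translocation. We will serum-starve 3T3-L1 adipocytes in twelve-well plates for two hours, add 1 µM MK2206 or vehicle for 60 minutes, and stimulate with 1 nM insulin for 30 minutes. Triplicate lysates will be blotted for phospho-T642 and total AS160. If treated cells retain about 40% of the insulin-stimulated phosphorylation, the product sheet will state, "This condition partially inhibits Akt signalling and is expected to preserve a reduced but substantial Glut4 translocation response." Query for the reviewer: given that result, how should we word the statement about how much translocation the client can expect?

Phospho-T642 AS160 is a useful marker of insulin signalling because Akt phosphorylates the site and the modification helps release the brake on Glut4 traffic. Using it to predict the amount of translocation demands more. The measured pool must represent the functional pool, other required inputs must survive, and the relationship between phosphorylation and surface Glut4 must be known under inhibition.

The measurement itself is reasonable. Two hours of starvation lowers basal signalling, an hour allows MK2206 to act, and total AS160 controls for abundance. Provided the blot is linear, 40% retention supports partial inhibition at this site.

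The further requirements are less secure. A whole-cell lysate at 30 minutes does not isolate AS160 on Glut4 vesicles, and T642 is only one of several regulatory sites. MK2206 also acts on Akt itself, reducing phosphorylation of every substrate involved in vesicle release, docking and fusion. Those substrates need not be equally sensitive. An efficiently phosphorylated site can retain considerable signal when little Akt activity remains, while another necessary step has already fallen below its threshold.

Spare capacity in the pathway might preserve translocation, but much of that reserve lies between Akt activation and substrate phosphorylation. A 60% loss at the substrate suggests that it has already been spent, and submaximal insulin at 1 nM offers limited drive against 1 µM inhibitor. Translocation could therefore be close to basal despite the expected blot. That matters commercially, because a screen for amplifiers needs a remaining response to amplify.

The cells are 3T3-L1 adipocytes, in which insulin normally raises surface Glut4 many times over. Would so large a response leave a usable remnant even under strong inhibition? It would if translocation fell in proportion to the band, but a large starting response offers no protection once a required step has stopped.

Which of these applies at 1 µM is an empirical matter, resting on limited experimental evidence in these cells and beyond what pathway logic can supply. With 1 nM insulin, this dose tends to eliminate the rise in surface Glut4 while only partly reducing T642 phosphorylation. A threshold could explain that, though the cause has not been settled. Laboratories do not all get the same result, so the expectation needs a local check.

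Write: "This condition is expected to essentially abolish insulin-stimulated Glut4 translocation despite about 40% residual AS160 phosphorylation, and is unlikely to provide a window for screening amplifiers." Before finalising the sheet, measure surface Glut4 in vehicle-treated and inhibitor-treated wells, each with and without insulin.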